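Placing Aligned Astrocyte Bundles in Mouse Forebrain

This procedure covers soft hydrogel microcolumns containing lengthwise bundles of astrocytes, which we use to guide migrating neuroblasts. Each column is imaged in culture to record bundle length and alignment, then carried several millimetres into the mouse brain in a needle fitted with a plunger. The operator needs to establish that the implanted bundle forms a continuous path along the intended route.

1. Heat-seal one end of thin polymer tubing that just fits over the needle. An uncovered bore can admit brain during descent and crumple the bundle, and a stationary plunger protects it only during release.
2. Trim the seal to 0.5 mm and make three axial cuts through it, so that air escapes and the end can tear.
3. Rehearse in a gel phantom, because the seal must survive penetration yet yield to a light pull.
4. Load the column, fit a sterile sheath, open the dura and descend completely. Leave tubing above the skull to grasp.
5. Immobilise the needle and raise the sheath until the tip breaks through. Opening it earlier would expose the bundle to incoming tissue.
6. Withdraw needle and sheath with the plunger held on a separate arm, so the column stays in place.
7. Collect a few brains at once and compare bundles in labelled, cleared 2 mm slabs with their culture images. Thin sections can tear the core. This check matters because support is qualitative and comes from neuronal grafts in rats.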